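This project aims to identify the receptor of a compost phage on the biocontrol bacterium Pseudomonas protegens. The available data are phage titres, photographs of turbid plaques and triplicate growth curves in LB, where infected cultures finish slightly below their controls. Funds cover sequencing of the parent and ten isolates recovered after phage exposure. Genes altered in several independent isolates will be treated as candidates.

Cloudy infected cultures can arise when cells display too little receptor to be killed, leaving mutants swamped by sensitive survivors. Before collecting isolates, we will therefore compare LB with MOPS acetate medium containing calcium and iron, using 10⁵ CFU/mL with and without equal numbers of phage. We will divide infected by control curve area over 24 hours. A medium giving a low ratio and visible clearing will be retained from preculture through selection, purification and validation. Because findings elsewhere are mixed, we will verify isolates' resistance beside the parent before sequencing.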